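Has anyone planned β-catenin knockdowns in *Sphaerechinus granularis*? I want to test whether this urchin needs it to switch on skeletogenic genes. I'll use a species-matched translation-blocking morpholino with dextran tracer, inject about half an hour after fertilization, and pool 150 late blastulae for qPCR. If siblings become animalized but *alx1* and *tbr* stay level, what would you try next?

Best answer: You would be inferring independence from a downstream signal after removing only part of the upstream supply. A signal that saturates early can stay steady through a very large loss, making something necessary appear unnecessary.

Hearing researchers face a similar inference. The faint sounds emitted by an old mouse's ear can remain almost normal after many of the cells that generate them have died. The reason is unsettled, though the remaining cells may be enough.

What remains in your embryos is any β-catenin made during the first half hour, which a morpholino won't touch. If that suffices, you might report an evolutionary change in skeletogenic specification that really reflects your injection schedule.

In *Paracentrotus lividus*, about 20 minutes of translation after fertilization activates skeletogenic genes to roughly control qPCR levels despite later animalization, whereas blocking before fertilization abolishes their expression. That window comes from light-released morpholino in one species, so for yours it is only a suspicion. To settle it, split a batch of eggs and inject the same dose either before fertilization or at 30 minutes, with controls for each. Verify silencing with a target-site reporter. If brief production is the explanation, *alx1* and *tbr* should disappear only in the group injected as eggs.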